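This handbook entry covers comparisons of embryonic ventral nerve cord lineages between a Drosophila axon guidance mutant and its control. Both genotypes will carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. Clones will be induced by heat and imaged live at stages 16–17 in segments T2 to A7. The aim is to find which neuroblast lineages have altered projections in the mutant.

1. Make two one-hour collections per genotype. A stage 5–8 shock alone leaves six late-delaminating lineages barely examined: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.
2. Age one collection 2.5 hours and the other 6 hours at 25°C. Confirm that the latter has reached stage 11, when a shock supplies those six.
3. Heat each sealed plate once in 37°C water for 28 minutes, so that genotypes receive equal treatment.
4. Compare genotypes within each cohort, because timing changes which lineages appear.
5. Never blame the mutation for absent first-born cells on this evidence alone. Early neuroblasts' clones usually lack them after either shock, possibly because recombination follows the first division. Use DiI on single neuroectodermal cells if they matter.

Success is not guaranteed for every target. The later shock does deliver the six lineages in normal embryos, but it doesn't restore first-born cells, and a mutant needs its own tally of lineages per embryo. Retiming the shock toward a scarce target's delamination is unproven. Run both cohorts for both genotypes from the outset.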